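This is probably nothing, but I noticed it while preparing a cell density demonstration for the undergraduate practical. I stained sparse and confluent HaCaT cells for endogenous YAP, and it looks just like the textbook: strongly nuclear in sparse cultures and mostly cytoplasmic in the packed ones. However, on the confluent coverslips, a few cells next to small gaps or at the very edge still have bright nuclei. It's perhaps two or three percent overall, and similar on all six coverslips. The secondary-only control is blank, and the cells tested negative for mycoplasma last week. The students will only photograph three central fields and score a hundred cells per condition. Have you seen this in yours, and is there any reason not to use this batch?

That's the expected pattern, and there's no reason not to use the batch. Cells beside a gap or at the edge have fewer neighbours and more room to spread, so they keep YAP in the nucleus even when the rest of the monolayer has shut it out. Two or three percent won't blur the difference between conditions, especially in central fields.

Give the students a simple scoring rule, such as nucleus brighter than, equal to or dimmer than the cytoplasm, and have them choose fields in the nuclear counterstain channel so they aren't drawn to bright cells. It's also worth photographing one of those gaps, as it shows nicely that YAP responds to each cell's local crowding.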